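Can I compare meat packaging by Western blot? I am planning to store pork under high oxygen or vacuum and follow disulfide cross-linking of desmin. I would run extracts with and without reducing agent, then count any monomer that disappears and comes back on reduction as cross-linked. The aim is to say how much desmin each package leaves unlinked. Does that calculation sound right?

It is reasonable if the upper bands pick up what the monomer loses and the whole lane matches the reduced extract. Check that first, and use normal densitometry if it holds.

If signal is missing, its return on reduction doesn't tell you what size the protein was. The known example is MITF in human melanocytes given peroxide: its monomer band can virtually disappear, although most protein detected by reducing after the run migrated near monomer size. Whether pork desmin does this needs checking.

Put both packaging samples on each half of one non-reducing gel. Afterwards, warm both halves at 65 °C for 15 minutes, one with 500 mM DTT and one without. Blot and image together, unsaturated. If DTT lifts the oxygen-to-vacuum monomer ratio, your calculation would count overlooked monomer as cross-linked. A persistently low ratio could just mean an ineffective soak, so look at the well and upper bands without assigning amounts.

Then run a DTT-soaked lane crosswise into a reducing gel and blot it. Formerly linked desmin drops below the diagonal. Since large aggregates may be recovered poorly, compare the packages by which species appear.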